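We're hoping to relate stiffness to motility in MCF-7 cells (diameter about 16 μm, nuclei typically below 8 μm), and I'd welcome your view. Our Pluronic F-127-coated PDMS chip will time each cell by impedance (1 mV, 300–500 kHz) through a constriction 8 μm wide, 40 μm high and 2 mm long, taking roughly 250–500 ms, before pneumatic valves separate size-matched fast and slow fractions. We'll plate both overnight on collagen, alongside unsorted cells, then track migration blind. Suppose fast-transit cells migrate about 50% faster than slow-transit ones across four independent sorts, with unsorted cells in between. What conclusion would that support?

I would first ask whether the trip through the chip harms the cells, since injured slow-transit cells could simply migrate less. A 1 mV signal is hundreds of times below the membrane voltage needed for electroporation and produces negligible heating. The squeeze lasts half a second at most, the nucleus generally fits, and the 40 μm height gives the cytoplasm room to spread. Valves might pinch an occasional cell, but dead cells would mostly fail to attach overnight. Substantial damage should also drag the sorted fractions below the unsorted cells, whereas yours lie on either side.

Next there is the Pluronic, which suppresses adhesion and can associate with membranes. Only traces should follow the cells from a coated, rinsed channel, and these are diluted on plating. Both fractions share the same fluid, as well as the same detachment treatment and time in suspension. An extra quarter second of wall contact is very unlikely to cause a 50% difference on collagen the next day.

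Finally, transit time reflects size and wall friction as well as deformability. You have matched size, usually the largest contributor, and the coating minimises sticking. Some variation in friction will remain, but for cells compressed to half their diameter, drag itself depends strongly on how hard they push against the walls. Deformability is therefore the likeliest main difference.

Your result would support the conclusion that, among similarly sized MCF-7 cells, the faster-transiting, more deformable ones are more motile on collagen, by about 50% between your fractions. The intermediate unsorted value fits separation of variation already present, with a difference that is still evident after overnight culture. I would describe the measurement as apparent stiffness inferred from transit, and the finding as an association, since it doesn't show that softness causes the faster migration.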